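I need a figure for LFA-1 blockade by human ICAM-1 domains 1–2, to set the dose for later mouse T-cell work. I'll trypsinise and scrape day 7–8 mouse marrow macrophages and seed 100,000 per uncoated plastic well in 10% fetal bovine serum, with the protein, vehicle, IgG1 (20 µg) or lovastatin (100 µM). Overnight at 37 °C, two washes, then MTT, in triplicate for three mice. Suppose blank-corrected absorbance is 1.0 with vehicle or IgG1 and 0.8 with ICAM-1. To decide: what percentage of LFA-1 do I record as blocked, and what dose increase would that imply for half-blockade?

The tempting calculation treats the fall from 1.0 to 0.8 as 20% blockade. Simple one-site binding would then put the present dose at a quarter of the half-blocking concentration, implying a fourfold increase. That requires the signal to be proportional to the amount of unblocked LFA-1.

The main difficulty is what holds these cells down. Uncoated plastic in serum presents adsorbed proteins such as vitronectin and fibronectin, with no ICAM-1 surface for LFA-1 to grip. Macrophages attach to it mainly through other integrins, including Mac-1, and scavenger receptors, and overnight incubation gives these ample time to act. Complete LFA-1 blockade could therefore leave attachment almost unchanged. The LFA-1-dependent share of the signal is unknown and probably small, so even a real 20% loss of cells cannot be converted to receptor occupancy.

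MTT also measures reducing activity as well as cell number. An overnight exposure to protein, or to contaminants such as endotoxin, could readily shift macrophage metabolism or survival by 20%. IgG1 does not control for that preparation. Lovastatin cannot define complete blockade either, because 100 µM overnight also inhibits prenylation and can cause rounding and death independently of LFA-1.

No percentage of LFA-1 blocked should be recorded, and no dose increase follows. The supportable entry is a 20% reduction in adherent-cell MTT signal, with the mechanism undetermined. To set the dose, titrate the protein against activated mouse T cells binding to immobilised mouse ICAM-1 for roughly 30 minutes, using a direct cell count or fluorescent label. Define the LFA-1-dependent range with blocking anti-CD11a and its isotype control, and take the concentration that halves that range. This will also establish whether the human fragment inhibits mouse LFA-1 adequately, which should not be assumed.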